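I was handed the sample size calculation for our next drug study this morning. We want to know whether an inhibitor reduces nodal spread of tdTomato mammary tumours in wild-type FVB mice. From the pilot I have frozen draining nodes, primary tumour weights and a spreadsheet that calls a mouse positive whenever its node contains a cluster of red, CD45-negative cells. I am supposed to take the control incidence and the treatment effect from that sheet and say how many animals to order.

My answer depends on those positive calls, so what else could be red and CD45-negative? Follicular dendritic cells could. In mice with intact immunity they hold tdTomato from the tumour even without metastasis, and their networks pass as clusters. That would inflate incidence in both arms and pull the ratio towards one, giving me the wrong animal number.

I need to rescore first. I will compare nodes from primaries of similar weight, since the drug might simply slow growth. At three or more separated levels, I will stain for CD21/35 and IgD with DAPI, then discard red signal tracing the CD21/35-bright mesh inside follicles. CD169 and LYVE-1 on neighbouring sections will help me set aside macrophage puncta and lymphatics.

With treatment hidden, I will count only intact, nucleated, reporter-filled cells lacking those markers, taking z-stacks near follicles and fixing my cutoff beforehand. Those incidences go into the calculation.

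Support for this comes from a single model, so I will also measure the excluded area to see how much it matters in ours.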